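What else does an ingredient do, besides the thing you want to stop? People tracing lipid synthesis in fibroblasts are tempted to lower glucose so that it cannot dilute their labelled galactose. Labelling reportedly falls instead, probably because glucose also powers the synthesis. Withholding a nutrient can weaken the very activity under study.

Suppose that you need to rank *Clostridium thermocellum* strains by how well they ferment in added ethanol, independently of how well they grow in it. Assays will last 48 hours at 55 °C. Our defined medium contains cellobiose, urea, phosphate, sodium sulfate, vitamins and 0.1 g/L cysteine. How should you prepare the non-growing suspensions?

Arresting growth means choosing something to withhold, and if catabolism needs it too, deprivation will be read as treatment damage. Urea is the tempting cut here, as glucose is for fibroblasts. Without nitrogen, however, fermentation stops after about a day with half the cellobiose remaining, possibly because glycolytic enzymes require ammonium. You might blame the ethanol. Since complete medium would permit growth, restrict sulfur.

1. Keep urea. Omit sodium sulfate, exchange other bulk sulfates for chlorides, and use 0.01 g/L cysteine. Deoxygenate thoroughly.
2. Wash cells anaerobically and resuspend at an OD600 of 0.6 to 0.7.
3. Wait for the plateau, after roughly one doubling. Call this time zero and add ethanol, keeping untreated controls.
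4. Measure cellobiose, products and glucose, whose release increases with ethanol. For rates and yields, fermented cellobiose equals moles consumed minus half the moles of glucose released.
5. Compare strains over matching intervals, because rates decline quickly at 55 °C.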